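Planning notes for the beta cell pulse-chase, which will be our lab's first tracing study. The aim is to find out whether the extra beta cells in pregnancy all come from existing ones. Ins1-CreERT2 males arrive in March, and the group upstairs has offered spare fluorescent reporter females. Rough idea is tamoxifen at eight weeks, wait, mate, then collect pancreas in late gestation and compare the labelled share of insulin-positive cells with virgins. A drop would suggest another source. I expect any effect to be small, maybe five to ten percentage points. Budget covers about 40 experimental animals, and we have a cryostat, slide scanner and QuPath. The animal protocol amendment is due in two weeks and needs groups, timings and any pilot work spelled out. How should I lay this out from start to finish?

I'll allocate eight females to a pilot, four to a baseline at mating age, 12 as virgins and 16 for mating, expecting about 12 pregnancies. Twelve per group gives 80% power for a six-point drop if the between-mouse SD is five points, so consistent labelling is essential.

Before submitting, I need both exact strains. The driver should be the Ins1 knock-in, because MIP-CreERT carries a growth hormone minigene that induces pregnancy-like islet changes. I'd prefer a Rosa26 reporter, since some randomly inserted ones stay dark in certain cell types or recombine poorly in adults. That may not apply to beta cells, so I'll check labelling in the pilot. Of the Rosa26 lines, Ai14 is bright but can recombine without tamoxifen, while R26R-EYFP leaks less but needs antibody staining. The spare females are breeders, so March crosses give eight-week-old offspring around June.

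In the pilot, five mice get tamoxifen in corn oil, 75 mg/kg intraperitoneally daily for five days, with collection four weeks later. Three get oil and are collected at 15 weeks to measure leak, which could label new cells and hide dilution. I want labelling above about 80%, tightly grouped and confined to beta cells. The amendment should allow a dose adjustment and an alternative reporter.

For the main study, I'll dose at eight weeks, randomise within litters and wait four weeks, since lingering tamoxifen keeps labelling and disrupts pregnancy. I'll request up to six, and confirm cycling before mating. Collection is at E17.5 alongside age-matched virgins, with EdU at 50 mg/kg two hours beforehand to confirm proliferation.

Each pancreas gets weighed, fixed in cold 4% PFA for four hours, cryoprotected and cut at 10 µm. I'll stain for insulin, NKX6.1 and DAPI at six to eight widely spaced levels, then count at least 3,000 beta cells per mouse blind in QuPath, including singlets and small clusters. I also need beta cell mass and size to show that numbers rose.

The primary result is the difference in per-mouse labelled percentage with its 95% confidence interval. A drop would suggest an unlabelled source, while no drop sets an upper limit on its contribution.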